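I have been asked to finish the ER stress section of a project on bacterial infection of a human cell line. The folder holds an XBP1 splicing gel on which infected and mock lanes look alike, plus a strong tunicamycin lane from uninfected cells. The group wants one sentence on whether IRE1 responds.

The positive control was never infected, so I don't know whether infected cells can splice. Infection can deplete RTCB, the ligase that rejoins cut XBP1, while phosphorylated IRE1 still signals to JNK. For now, my sentence must say "undetermined".

I'll blot phospho-Ser724 and total IRE1 from 1 hour onward, dividing each infected phospho/total ratio by its time-matched mock ratio. I'll also probe RTCB and test whether IRE1 knockdown prevents JNK phosphorylation. Reproducibly increased IRE1 phosphorylation counts as activation, with splicing reported separately. Published findings are mixed, so I must test this in our line.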